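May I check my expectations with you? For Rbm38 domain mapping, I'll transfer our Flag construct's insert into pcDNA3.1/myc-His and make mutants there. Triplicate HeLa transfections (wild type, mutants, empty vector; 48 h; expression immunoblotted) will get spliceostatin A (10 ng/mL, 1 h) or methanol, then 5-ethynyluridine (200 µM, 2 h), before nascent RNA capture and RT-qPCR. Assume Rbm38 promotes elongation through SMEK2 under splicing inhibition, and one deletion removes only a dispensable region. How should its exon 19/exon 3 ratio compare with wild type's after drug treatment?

The first thing I notice is that pcDNA3.1/myc-His puts its tag on the C terminus, so the insert goes in frame without its stop codon, and your reference protein will differ slightly from the Flag version. Could that make wild type a poor yardstick? The tag would have to cripple Rbm38, or interact specifically with the region you delete. Neither seems likely for a few kilodaltons of flexible peptide at the opposite end from the RNA recognition motif. A modest change in activity or expression from the new vector would be shared by wild type and mutants, since you're building them all in it. You'll also see directly that the retagged protein works, from wild type against empty vector in the same experiment. So I'm comfortable with the transfer.

Now for the ratio. The EU pulse labels RNA made after splicing has been inhibited, with exon 3 reporting early transcription and exon 19 reporting polymerases that get far into SMEK2. With empty vector, spliceostatin A should lower exon 19/exon 3 relative to methanol. Wild-type Rbm38 should bring it back up, though not necessarily all the way. A protein missing only a dispensable region retains what it needs to do the same.

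Given comparable expression on your blot, I'd expect that deletion's ratio to match wild type's within replicate scatter, with both above the drug-treated empty vector.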